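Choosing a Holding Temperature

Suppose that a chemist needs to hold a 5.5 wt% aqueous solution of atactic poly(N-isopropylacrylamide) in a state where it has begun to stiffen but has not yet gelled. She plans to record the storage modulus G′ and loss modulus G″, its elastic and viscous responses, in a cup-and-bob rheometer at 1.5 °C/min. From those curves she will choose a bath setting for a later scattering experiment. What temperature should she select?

The interval she needs is a few degrees wide at most, so a misplaced boundary can spoil the choice. In this solution and fixture, heating at 1–2 °C/min puts the G′ upturn at a lower recorded temperature than slow heating does. A bath set just above that reading risks being too cool, and a deduction for thermal lag increases the risk.

The lower boundary should be measured at 0.2 °C/min, using 5 rad/s and 10% strain. Because the rate effect is not consistent across laboratories, she should run both 0.2 and 1.5 °C/min in duplicate, each on fresh solution. A difference beyond the repeat scatter, in either direction, calls for slowing until the onset holds steady.

The upper boundary is the gel point. To find it, she records frequency sweeps at a series of constant temperatures and identifies where the phase angle, δ = arctan(G″/G′), is independent of frequency. She should then set the bath midway between the slow-ramp onset and that gel point.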